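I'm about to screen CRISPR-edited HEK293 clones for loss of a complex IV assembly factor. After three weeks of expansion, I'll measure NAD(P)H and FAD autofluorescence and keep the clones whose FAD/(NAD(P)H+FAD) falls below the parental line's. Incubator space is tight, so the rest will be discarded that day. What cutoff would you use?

Don't set one yet. Acute inhibition typically lowers this ratio, but lasting defects can raise it in some activated lymphocytes, with findings varying among labs. Check the direction in your line before discarding anything.

Compare several clones with parental cells, both quiescent and growing, without glucose and with 10 mM. Read NAD(P)H before and after oligomycin, trying 10 µM first. A flat response suggests a defect only if parental cells respond under matching conditions. Keep those unresponsive clones whatever their ratio, and confirm them by oxygen consumption.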